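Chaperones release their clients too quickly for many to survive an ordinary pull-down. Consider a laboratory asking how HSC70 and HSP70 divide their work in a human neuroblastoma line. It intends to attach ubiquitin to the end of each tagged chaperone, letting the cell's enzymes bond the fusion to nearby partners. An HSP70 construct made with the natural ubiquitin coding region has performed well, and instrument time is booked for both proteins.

The most consequential choice in this ubiquitin-activated interaction trap is the ubiquitin itself, which should carry the K48R substitution. Copying the existing construct seems safe because the chaperones are about 85% identical. Yet wild-type ubiquitin can reduce an HSC70 list from a thousand or so proteins to practically nothing without noticeably affecting HSP70. The likely explanation is that lysine 48 supports chains recognized by the proteasome, to which HSC70 already helps deliver clients.

The work therefore begins with building both baits as K48R fusions. Retaining the older HSP70 plasmid would confound chaperone identity with ubiquitin type. Each bait needs a matched ΔGG version, which lacks the two terminal glycines required for conjugation, and the set needs a ubiquitin-only control. An immunoblot should show a ladder for each active bait and none for ΔGG.

Next, about twelve active and twelve ΔGG samples per bait are purified under denaturing conditions and analyzed by mass spectrometry. Intensities are normalized to recovered bait, and gaps are imputed from the lowest 5% of values. Enrichment equals mean active intensity divided by mean ΔGG intensity. Its p-value reflects how often 1,000 random label reassignments give an enrichment at least as large, and hits are accepted at a 5% false discovery rate.

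Ubiquitin-only hits are then removed, and proteins recurring across independent experiments take priority. A substrate-binding mutant, such as HSC70 V438F, distinguishes likely clients, which disappear, from major co-chaperones, which remain. HOP, HIP and HSP90 should be present in a successful run. A nearly blank list calls first for checking residue 48.

This guidance rests on one human cell line, and some baits tolerate either ubiquitin. Proximity biotinylation, which involves no fused ubiquitin, offers an independent check in a new cell type.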